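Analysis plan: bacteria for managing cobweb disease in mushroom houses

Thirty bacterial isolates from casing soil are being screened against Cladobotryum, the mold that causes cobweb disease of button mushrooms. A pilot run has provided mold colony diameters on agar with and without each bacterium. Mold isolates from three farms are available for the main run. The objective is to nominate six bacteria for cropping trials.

A shortlist drawn straight from diameters would treat the smallest colonies as the most damaged. It could fill all six places with bacteria that only pause the mold and reject those that kill it after it has expanded. Survival will therefore be a separate endpoint.

Design. Each bacterium will meet all three mold strains on at least three plates each, because lethality toward one strain does not establish lethality toward another. Controls will be mold alone and mold with a non-antagonistic bacterium. The latter will define background inhibition, which may be around a quarter but will be measured here.

Growth endpoint. Before controls reach the dish wall, inhibition will be computed as 100 × (C − T)/C, with C and T denoting diameters without and with bacteria. Any later change suggesting lysis will be logged.

Survival endpoint. Every plate, regardless of inhibition and including controls, will supply a mycelial plug of fixed size and position, taken clear of the bacteria. Plugs will be incubated on fresh medium until the controls are well grown. Vitality will equal 100 × treated regrowth/control regrowth, after deducting plug width. Zero will be read as probable killing, and values around 100 as complete recovery.

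Quality checks. We will examine agreement among replicates and record which organism grows from each plug. Results with bacterial carryover will be flagged, because ongoing suppression can resemble death.

Selection. Both endpoints will be reported per strain, with no composite score, since no weighting has been validated. Priority goes to bacteria that abolish or markedly lower regrowth of at least one strain while inhibiting the others above background. Other killers and the strongest reversible inhibitors will complete the list. Nominees must pass identification and safety checks, including for harm to the mushroom itself.

Limits. It is unknown whether killing on agar predicts crop protection, and plates cannot reveal induced host resistance. Cropping trials will therefore compare both types of antagonist, ideally against naturally occurring mixed mold populations.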